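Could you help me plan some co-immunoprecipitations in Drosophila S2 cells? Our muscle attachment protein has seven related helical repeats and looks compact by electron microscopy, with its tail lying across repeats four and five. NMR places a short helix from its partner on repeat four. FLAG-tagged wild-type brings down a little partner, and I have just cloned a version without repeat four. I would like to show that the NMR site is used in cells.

The usual test is to delete the repeat and look for a weaker band, which assumes that the deletion leaves other sites as accessible as before. Your deletion also removes part of the tail's docking surface. Below saturation, recovery scales roughly with the sum of (accessible fraction / dissociation constant) over all sites. Newly uncovered repeats could outweigh the missing one, so a correct NMR assignment could come with a stronger band.

1. Settle your prediction first. Repeat four lies at the closing contact, the protein looks mostly closed, and six relatives offer plausible sites. I would favour a gain of unknown size and treat wild-type as potentially masked. A destabilising substitution could do the same.

2. Establish necessity by mutating the partner. Delete its helix or replace the most buried hydrophobic residues with alanine. This should stop binding at all repeats that recognise it.

3. Run AlphaFold Multimer on the helix with each repeat separately, using the structure to rejoin any interrupted domain. Prefer low interchain predicted aligned error and agreement across the five top models. Include a known binder and non-binder, and distrust the ranking if they score alike.

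4. Use short fragments as baits, free of the tail's inhibition. Test repeat four, the candidates and a predicted negative. A fragment with several repeats locates binding only to that region, and one that dimerises may capture the endogenous fly protein.

5. Run the full-length comparison at least three times, dividing partner signal by captured bait. Show the FLAG-only background, because ratios to a barely detectable wild-type are unreliable.

Retained or increased binding, together with separate positive fragments, indicates additional sites and leaves your NMR result standing. Confirm that the helix mutant eliminates any gain. Direct evidence for opening as the cause of such gains is thin, so test an independent activating mutation, alone and combined with the deletion, before claiming it.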